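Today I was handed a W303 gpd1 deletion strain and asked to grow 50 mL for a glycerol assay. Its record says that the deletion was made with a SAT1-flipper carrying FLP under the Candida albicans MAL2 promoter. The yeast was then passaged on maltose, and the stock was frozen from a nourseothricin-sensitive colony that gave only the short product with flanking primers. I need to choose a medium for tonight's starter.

My first question is whether the flipper is still there. If it were and I had to retain it, I would expect poor growth in nourseothricin broth and would propagate the yeast on YPD agar with 10 or 75 µg/mL drug. However, the sensitivity and the short PCR product show that it has already been excised. I have no marker to maintain, and the deletion is stable. I will start one colony in plain liquid YPD at 30 °C tonight and dilute it into 50 mL tomorrow.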